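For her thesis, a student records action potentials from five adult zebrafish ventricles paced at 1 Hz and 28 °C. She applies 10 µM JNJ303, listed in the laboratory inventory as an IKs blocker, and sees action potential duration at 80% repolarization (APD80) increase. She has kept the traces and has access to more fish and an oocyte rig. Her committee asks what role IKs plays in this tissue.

Question 1. What can she conclude from APD80 alone?

She can report a prolongation that cannot be assigned to IKs. JNJ303 has an IC50 above 100 µM on zebrafish Kv7.1/KCNE1, so its effect at 10 µM is probably off-target. She should neither write "consistent with IKs" nor infer that KCNE1 is involved.

Question 2. How should she identify the current?

She should run five steps, including chromanol 293B at 100 µM in the heart experiments because it does block the fish channel. The second and fourth steps are the key tissue tests.

First, measure APD25, APD50, APD80 and APD90, averaging about ten beats, at baseline and at 10, 20 and 30 minutes. Include time-matched controls, because drift can rival a small effect.

Second, calculate APD80 − APD25 in milliseconds for each heart. This estimates phase 3, which IKs block should lengthen.

Third, calculate APD25/APD80, which should drop as the waveform becomes more triangular.

Fourth, block IKr with 10 µM E4031 for 30 minutes, confirm a stable baseline, and add the test drug without withdrawing E4031. An IKs effect should increase because less reserve remains. Expect chromanol's to roughly double.

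Fifth, voltage clamp oocytes expressing zebrafish Kv7.1 with and without zebrafish KCNE1, which native channels may largely lack. Check the potency of every drug used, including any activators.

Question 3. How should she interpret the outcome?

She can credit IKs when waveform, reserve and channel results agree. With JNJ303, she should expect an early delay, little change in phase 3, no fall in the ratio and no enhancement by E4031. That pattern suggests another target, whose identity is unknown. The evidence behind these expectations is limited, so she should inspect her confidence intervals for small late effects she might miss. Shape alone cannot distinguish IKs from IKr, and her answer may not extend to embryos, other species or adrenergic stimulation.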